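Every label adds bulk, charge or greasiness, and a small carrier may behave quite differently as a result. Users of binding assays meet this when a freely soluble peptide becomes insoluble once a fluorescent dye is attached. It can happen even with the dye well away from the binding motif, and the reason is unknown. A placement that protects one property may thus spoil another.

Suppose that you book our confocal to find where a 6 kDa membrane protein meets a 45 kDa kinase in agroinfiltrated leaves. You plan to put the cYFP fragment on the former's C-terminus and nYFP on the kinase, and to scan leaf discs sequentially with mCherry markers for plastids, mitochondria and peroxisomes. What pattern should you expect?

Giving the small protein the lighter fragment is much like keeping the dye clear of the motif: reasonable, but no assurance of native behaviour. At about 9 kDa, cYFP still exceeds its carrier. Where the peptide loses solubility, your protein may lose correct targeting, probably through obstruction of a signal near its anchor. Unlike a precipitate, that failure can look like success. If the pair fluoresces, expect a convincing image that may omit a compartment or show a wrong one. We cannot predict which from the design.

Reciprocal pairings can each give good signal with different distributions, so please bring both, combined with every marker. That makes six mixes, plus negative and single-fluorophore controls. Begin at OD600 0.1 for each of the three strains, image at three days, and then check whether the pattern survives changes in dose. Score the pairings separately over three experiments, and test N-terminal fusions of the small protein before assigning a location.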